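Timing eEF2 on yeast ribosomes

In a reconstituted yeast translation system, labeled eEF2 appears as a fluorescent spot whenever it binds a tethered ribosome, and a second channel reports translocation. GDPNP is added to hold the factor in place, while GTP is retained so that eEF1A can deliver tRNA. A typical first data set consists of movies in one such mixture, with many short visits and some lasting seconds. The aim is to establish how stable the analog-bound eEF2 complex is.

A lifetime from one mixture cannot establish intrinsic stability. Bacterial EF-G appears to release GDPNP while remaining on the ribosome. If GTP enters next, hydrolysis lets the factor leave, but if analog enters, the stall continues. Analog-rich mixtures can therefore make stalls several times longer as well as more frequent. The evidence for exchange is kinetic, and eEF2 needs its own test.

1. Prepare at least three GDPNP:GTP ratios, such as 1:5, 1:1 and 3:1, at the same total nucleotide concentration. Include GTP alone as a control.

2. Estimate the longest dwell from τ ≈ τ0(1 + aR). Here R is the ratio, 1/τ0 is the analog's dissociation rate, and a is its capture efficiency relative to GTP. Set a = 1, obtain τ0 from your first movies, and allow a twofold margin. This is only an unvalidated planning guide.

3. Lower the illumination until the bleaching lifetime is near ten times that dwell, or correct with 1/τ = 1/τobserved − 1/τbleach. Bleaching shortens the longest events most and can hide the trend. Record for several minutes and treat unfinished events as censored.

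4. Select visits that produce a step, and time them from translocation to departure. Unproductive visits dilute the slow fraction.

5. Fit each mixture by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1 − f)/τfast)exp(−t/τfast). Leave the slow fraction f free. Above all, do not share τslow between mixtures, because that assumes the answer.

6. Plot f and τslow against R. If only f climbs, the data fit departure with analog still bound. If τslow climbs too, exchange is supported, and every lifetime must be quoted with its ratio. Inspect long events for dark gaps, which could mean that a new eEF2 has replaced the first.

For later work, choose the mixture that yields the most complete long events per movie. It need not be the one richest in analog.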